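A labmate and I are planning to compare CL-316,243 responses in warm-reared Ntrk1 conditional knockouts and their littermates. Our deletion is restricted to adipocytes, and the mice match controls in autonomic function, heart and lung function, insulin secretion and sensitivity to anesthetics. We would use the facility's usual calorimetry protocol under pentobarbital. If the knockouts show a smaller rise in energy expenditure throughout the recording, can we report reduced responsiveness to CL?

Yes, you can. The assay can mislead when Ntrk1 deletion causes sympathetic loss throughout the body. Those mice can show a large deficit, much of it dependent on anesthesia, even when their brown fat tests normal.

Your deletion is in adipocytes, with autonomic function, cardiopulmonary function, insulin secretion and anesthetic sensitivity intact, so that concern does not apply. Isolated cells would be needed only for the further claim that brown adipocytes themselves are at fault. Use the facility's protocol, account for sex and body weight, and report a smaller rise as reduced CL responsiveness.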